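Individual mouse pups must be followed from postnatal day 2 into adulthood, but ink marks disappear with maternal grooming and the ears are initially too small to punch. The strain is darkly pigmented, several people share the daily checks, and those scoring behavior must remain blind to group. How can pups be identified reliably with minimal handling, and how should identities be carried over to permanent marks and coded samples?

Tattoo the paws at P2 with green paste, which shows well on dark strains, then ear punch at weaning.

1. With protocol approval, place a dot just under the skin of the footpad using a sterile 30-gauge needle. Single paws and pairs give ten codes, enough for most litters. Assign codes randomly.
2. Mark each litter in one session on a warm pad, aiming for under five minutes. Rub gloves in home bedding and treat all groups identically.
3. Check the marks the next day and at scheduled weighings, retouching faint ones. Post one diagram showing the animal's own left and right, and have all staff read a test litter.
4. At weaning, before mixing litters, have two people confirm the tattoo, sex and litter, then punch and record one mouse at a time. Use the same age for all groups, and keep the tissue if genotyping.
5. Link both marks to a unique animal number in one master sheet. Someone who does no scoring should hold the key and issue random codes for videos, test cages and freezer-safe tube labels.

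Microchips at weaning are better for large colonies or frequent regrouping. If tattoos prove unreadable, distal toe clipping around P7 is a last resort requiring specific approval. Record ambiguous identities as uncertain, since a guess can silently corrupt the data.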